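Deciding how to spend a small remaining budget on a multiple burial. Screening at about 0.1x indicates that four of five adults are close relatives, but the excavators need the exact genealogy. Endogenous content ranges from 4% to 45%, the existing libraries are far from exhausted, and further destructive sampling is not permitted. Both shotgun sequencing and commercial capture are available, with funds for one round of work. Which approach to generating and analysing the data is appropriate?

I would split the existing libraries by endogenous content, shotgun sequencing those above roughly 20% and capturing the rest, then impute and analyse shared segments. Include the fifth adult, who could be a partner or more distant relative.

Aim for 1x to 2x shotgun coverage. With 60 bp fragments, each 1x takes about 150 million reads at 45% endogenous, but well over a billion at 4%. For poorer libraries, use one round of Twist Ancient DNA capture and about 30 to 50 million reads each, aiming for at least 1x on target. If quotes make shotgun unaffordable, capture all five. Check complexity with preseq first and keep an aliquot of each library.

Estimate degrees with READv2 and KIN, then impute with GLIMPSE against 1000 Genomes and run ancIBD, which needs about 0.25x shotgun or 1x capture coverage. Check segments and windowed mismatch rates for every first-degree pair before assigning generations, since genome-wide estimates can occasionally make a parent and child look like siblings even at good coverage. Parent and child share one copy throughout, while siblings also have long stretches sharing none or both. Segment patterns also help distinguish types of second-degree relative. Build the tree using these alongside X sharing, Y and mitochondrial lineages, runs of homozygosity and age at death. Ask for mitochondrial baits to be included in the capture.

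Warn the excavators that more than one tree may survive, since half-siblings and uncle and nephew pairs can remain ambiguous even with good data.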